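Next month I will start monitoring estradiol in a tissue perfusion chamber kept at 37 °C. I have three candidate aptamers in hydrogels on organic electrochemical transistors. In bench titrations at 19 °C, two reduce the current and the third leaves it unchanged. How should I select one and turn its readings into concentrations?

The usual route is to take the strongest bench responder and rezero it in the chamber, but that assumes its response survives warming. Estradiol is neutral, so the signal comes from the aptamer changing shape as it binds. Temperature alters the unbound shape, which can abolish or invert the signal while binding continues.

Take all three through 19, 25, 30, 35 and, above all, 37 °C in your perfusion medium. From a stable baseline, raise the concentration c about every 15 minutes, with triplicates and a nonbinding strand. Compare amplitudes within one device. Fit the signed current change to S = Smax·c/(K + c), obtaining the plateau Smax and apparent dissociation constant K.

Choose an aptamer with a reproducible dose response in either direction at 37 °C and no silent range nearby. Below saturation, calculate c = K·S/(Smax − S) from that fit alone. Check by nonfaradaic impedance that capacitance moves oppositely to output if your channel is PEDOT:PSS. Reversal has been shown for very few sequences, so measure each one.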